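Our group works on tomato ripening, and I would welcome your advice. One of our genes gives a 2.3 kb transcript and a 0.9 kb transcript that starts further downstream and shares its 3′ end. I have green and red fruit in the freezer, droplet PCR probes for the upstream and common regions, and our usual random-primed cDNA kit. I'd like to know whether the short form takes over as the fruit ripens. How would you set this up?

Two regions consistently land in one droplet only when they are physically joined. Your random primers would copy them separately, making long transcripts look short.

Instead, extract cold and gently, treat with DNase, and copy about 500 ng of high-integrity RNA in a tube. Use SuperScript IV with just one gene-specific primer, immediately downstream of the common amplicon. Dilute until fewer than 20% of droplets are positive, then partition and amplify with both probes. Long copies per droplet are approximately −ln(1 − f), with f the double-positive fraction. Subtract these from the Poisson-corrected common-region total to estimate short copies.

This preserves linkage across nearly 3 kb in mammalian RNA, but fruit needs its own validation. Labs also get conflicting results for unknown reasons, and either one-step or two-step can make intact RNA appear broken. Test full-length DNA, followed by a synthetic transcript checked by electrophoresis. If feasible, confirm that knocking down the long form leaves short counts unchanged.

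For two-region integrity measurements on purified synthetic RNA alone, consider one-step with Poisson-corrected linkage, which can work even around 9 kb.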